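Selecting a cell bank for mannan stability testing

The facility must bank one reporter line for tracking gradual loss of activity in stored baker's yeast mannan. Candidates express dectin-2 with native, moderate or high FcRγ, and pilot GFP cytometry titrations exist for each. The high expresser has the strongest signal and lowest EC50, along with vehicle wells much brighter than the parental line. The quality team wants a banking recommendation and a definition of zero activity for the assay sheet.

Stability testing depends on telling doses apart. Picking the brightest, most sensitive candidate can defeat that purpose, because extra adaptor may amplify responses to the culture's own glycans and reduce the information transmitted. Settle both issues before freezing vials.

1. Run vehicle wells of parental, receptor-only, adaptor-only and combined lines. A receptor-dependent excess makes self-recognition the working hypothesis, although it does not prove binding. Drop the hypothesis if parental cells match the candidates.
2. Passage candidates into 25 mM mannose, 25 mM galactose and unsupplemented medium. Mannose fills the binding site without clustering receptors, while galactose controls for adding sugar.
3. Wait about 48 hours, then perform a 16-hour mock assay in those media and measure GFP. Reading early can miss competition because the protein is long-lived.
4. Look for a decrease unique to mannose, and verify that a dectin-1 or other unrelated response survives, to check for metabolic effects. The interpretation rests on little evidence, so your own controls must support it.
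5. Define zero as "no added mannan," noting likely self-recognition where supported. Do not call these cells resting. Competition cannot locate the glycans on cells or in serum, and residual fluorescence may include unblocked binding, lingering GFP and spontaneous activity.
6. Titrate each candidate in ordinary medium, from zero to saturation, using nine or ten doses and about 100,000 cells. This captures the overlap that averages conceal.
7. Bin GFP and maximize H(dose) + H(GFP) − H(dose, GFP) over dose probabilities, where H = −Σp log₂p. The result is capacity, with one bit equivalent to two distinguishable levels per cell.
8. Correct upward sampling bias by recalculating at several cell counts N and taking the intercept against 1/N. Select binning where capacity is stable and randomized labels yield almost zero.
9. Favor the highest-capacity candidate for banking, even if it is dimmer. Document why by comparing the variance of dose means (signal power) with the average within-dose variance (noise power), which blank subtraction cannot reduce.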